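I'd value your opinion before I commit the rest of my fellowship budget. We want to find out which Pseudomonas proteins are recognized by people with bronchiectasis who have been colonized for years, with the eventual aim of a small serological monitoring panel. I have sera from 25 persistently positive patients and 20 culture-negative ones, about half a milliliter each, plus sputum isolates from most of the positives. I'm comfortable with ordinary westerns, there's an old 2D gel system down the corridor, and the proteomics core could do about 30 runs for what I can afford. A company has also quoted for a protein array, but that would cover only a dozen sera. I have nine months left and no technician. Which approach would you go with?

I'd go with 2D westerns and mass spectrometry, followed by ELISA. A dozen array sera would give you many chance hits and no money to test them.

1. In months 1 and 2, screen all 45 sera on 1D blots of pooled isolates, starting at 1:500. Include an outer membrane fraction, plus a proteinase K treated lane to recognize LPS reactivity. Test the 2D system now. Pseudomonas persists in airways as biofilm, so broth cultures may lack some antigens. Check first by probing equal loads of broth and biofilm lysate with pooled sera, and include biofilm material if it adds positive-specific bands.

2. In months 3 and 4, probe 2D blots with three or four positive pools and a negative pool. Check the negatives' histories for previous Pseudomonas first.

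3. In month 5, cut about 20 recurring, positive-specific spots from a matched Coomassie gel, saving ten runs for ambiguities. Staining each membrane for total protein before probing makes matching much easier.

4. Spend the remaining months testing three to five recombinant candidates against every serum. Reserve that money and 200 µL of each serum now. The resulting panel will still need independent, longitudinal validation.

If the 2D gels aren't reproducible within six weeks, capture antigens from lysate with patient IgG on protein G beads and spend the runs comparing positive and negative pull-downs. The array only wins if neither works and you can still afford validation.

Include OprF regardless, as it is a known antigen and membrane proteins can get lost on 2D gels.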